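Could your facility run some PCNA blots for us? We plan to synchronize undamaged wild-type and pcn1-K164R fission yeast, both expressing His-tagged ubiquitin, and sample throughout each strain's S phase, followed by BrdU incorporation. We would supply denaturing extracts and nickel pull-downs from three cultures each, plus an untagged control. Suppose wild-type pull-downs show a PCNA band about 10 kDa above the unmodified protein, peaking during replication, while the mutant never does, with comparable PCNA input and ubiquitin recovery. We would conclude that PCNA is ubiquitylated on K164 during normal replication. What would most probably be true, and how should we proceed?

Ubiquitin adds about 8.6 kDa, and a His tag brings that near 10, so the proposed shift fits a single tagged ubiquitin on PCNA. SUMO can also modify K164, but it usually gives a larger apparent shift and would carry no His tag here. Denaturing purification removes noncovalent partners, while the untagged control reveals any PCNA species that sticks to nickel by itself.

Abundance matters next. If only a few percent of PCNA is modified, slight background binding of the unmodified protein could rival the real signal. However, a 10 kDa difference on a protein of about 30 kDa is easily resolved, so the two would not be confused. Comparable input and ubiquitin recovery make a loading explanation for the mutant unlikely, and sampling each strain across its own S phase makes it unlikely that a delayed peak was missed.

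The remaining issue is whether the replication is normal. PCNA ubiquitylation is best known as a damage response, but fission yeast also carries this modification in unperturbed S phase, so the band needs no hidden lesion to explain it. Tagged ubiquitin might alter its amount, but would hardly create both the timing and the lysine dependence. Hydroxyurea synchronization would be different, because stalling forks induces the modification directly, and heavy BrdU labeling can also stress these cells. Neither is required by the design.

Given the stated result, it is very probable that PCNA is ubiquitylated on K164 during normal replication, with this band representing the monoubiquitylated form. Fainter, higher bands would be consistent with short chains. The blots should go ahead as planned on the three cultures and the untagged control, using a synchronization method that does not stall forks, such as elutriation.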